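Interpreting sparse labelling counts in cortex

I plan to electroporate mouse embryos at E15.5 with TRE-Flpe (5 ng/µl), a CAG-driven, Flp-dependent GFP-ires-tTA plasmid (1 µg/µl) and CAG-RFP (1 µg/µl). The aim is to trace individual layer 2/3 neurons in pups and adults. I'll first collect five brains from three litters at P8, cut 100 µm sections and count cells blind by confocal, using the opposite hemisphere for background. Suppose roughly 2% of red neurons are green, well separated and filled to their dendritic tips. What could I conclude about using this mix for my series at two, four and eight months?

Your green signal reports cells in which leaky Flpe expression removed the stop cassette, after which tTA drives more Flpe and recombines more reporter copies. Red reports electroporation independently of that switch. If amplification had failed, you would expect few or faint green cells, and if the stop cassette leaked generally, you would see dim green across the red population. Neither that nor autofluorescence would give isolated neurons filled to their tips. The opposite hemisphere is a reasonable background provided you avoid labelled callosal axons.

The main question is whether more cells will switch on with age, since recombination is irreversible. If the 2% accumulated steadily over the roughly twelve days since electroporation and continued at that rate, you would reach roughly a third by eight months, which would hinder tracing. However, that assumes every red cell has the same continuing chance. At 5 ng/µl, the Flpe plasmid is scarce and unevenly inherited, and Flpe is a fairly inefficient enzyme that needs four molecules to assemble for recombination. Cells with enough plasmid and leak should mostly switch early, leaving others that stay below threshold. Some late recruitment is possible, but the severalfold rise needed to crowd your arbors seems unlikely.

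Fading could work the other way, hiding fine branches or shrinking your red denominator. But plasmid dilution depends mainly on division, and these neurons are postmitotic. CAG expression after electroporation generally persists for months, and once recombined, your GFP is driven by CAG without needing further Flpe.

You can conclude that the mix gives sparse, traceable labelling at P8 and is a sound choice for your series unchanged. I would expect labelling to remain at a few percent, with well-filled cells, at two, four and eight months. That persistence is a prediction, which the same green-to-red count in your adult sections will confirm as you collect them.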